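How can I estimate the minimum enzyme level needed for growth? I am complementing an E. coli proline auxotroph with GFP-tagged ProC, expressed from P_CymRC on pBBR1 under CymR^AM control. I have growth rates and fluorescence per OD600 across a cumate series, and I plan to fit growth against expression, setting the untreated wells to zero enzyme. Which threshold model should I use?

Your readings combine induced expression with whatever escapes repression. On pBBR1, CymR^AM's S110G and A171V substitutions increase that escape and narrow the titratable range, so untreated cells may already exceed your threshold. No model recovers levels you never sampled.

Revert to Ser110 and Ala171 while keeping P_CymRC and the codon-optimized gene. Repeat the series from solvent alone to about 200 µM, and define zero with a strain lacking ProC. Fit only once your data span the growth transition. If uninduced cells still grow well, try a single integrated copy and recheck.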